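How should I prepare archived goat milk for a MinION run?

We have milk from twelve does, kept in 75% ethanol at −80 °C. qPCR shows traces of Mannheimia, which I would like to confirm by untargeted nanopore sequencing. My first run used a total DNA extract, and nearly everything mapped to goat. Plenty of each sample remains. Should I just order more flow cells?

Best answer: Try removing the goat DNA first, because extra flow cells will mostly sequence more goat. Selective host lysis with nuclease digestion is often dismissed for such archives on the assumption that ethanol leaves bacterial DNA exposed. Yet enough can stay protected for its share of reads to rise substantially.

Spin 4 mL of well-mixed sample at 16,000 × g, draw off all the liquid, and take up the pellet in 200 µL of PBS. Complete HostZERO host depletion before bead beating, since breaking the bacteria first would feed their DNA to the nuclease. Yields will be small, so choose a low-input, PCR-based nanopore library.

Support for ethanol tolerance is limited to one bacterial species and one kit. Check yours by splitting a few samples into treated and untreated portions, including negative milk and milk spiked before ethanol is added. Classify with Kraken2, verify with BLAST, and continue if Mannheimia reads per million increase and stand well above the negative milk. Sequence kit blanks too, as an apparent gain in Pseudomonadaceae may be reagent DNA.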